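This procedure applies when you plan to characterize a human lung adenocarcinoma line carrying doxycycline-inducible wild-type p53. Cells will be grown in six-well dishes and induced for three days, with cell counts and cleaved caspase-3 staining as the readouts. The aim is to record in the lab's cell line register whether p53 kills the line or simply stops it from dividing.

1. Measure death in Matrigel as well as in dishes. In Kras-driven mouse lung tumor lines, restored p53 slows proliferation in both, but apoptosis is detected at 72 hours only in gel. This is not established for human cells, and findings vary between laboratories, so test your line.

2. Embed cells in 3:2 Matrigel and DMEM/F12. Give both formats inducer or vehicle, and include cells lacking the construct to reveal drug toxicity.

3. Save all floating cells, even at medium changes. Whether gel enables death or merely retains dying cells remains open.

4. At 24, 48 and 72 hours, score caspase-positive fractions in gels, washed monolayers, and monolayers plus floating cells. Compare each with its own vehicle, since background death can differ.

5. If nothing rises, verify p21 induction and stain known apoptotic cells, because failed induction or staining also gives a negative.

6. Choose the routine assay. Keep washed monolayers if they match the gels' rise, always include floating cells if matching requires them, and retain both formats if a gap remains.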